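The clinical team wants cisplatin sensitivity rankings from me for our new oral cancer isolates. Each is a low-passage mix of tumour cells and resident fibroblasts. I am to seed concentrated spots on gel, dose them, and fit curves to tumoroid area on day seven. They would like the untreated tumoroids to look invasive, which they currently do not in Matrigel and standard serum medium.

My rankings depend on area reflecting growth. If I add collagen I for invasion, fibroblasts can collapse the gel by about day five, and I could mistake that shrinkage for cisplatin sensitivity. So I will spot onto 4 mg/mL Matrigel alone and encourage invasion by feeding equal parts complete Endothelial Cell Growth Medium 2 and medium conditioned by cancer-associated fibroblasts. This approach has had little validation. Before fitting any curve, I will confirm that each isolate's undosed wells invade and keep an intact gel through day seven.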